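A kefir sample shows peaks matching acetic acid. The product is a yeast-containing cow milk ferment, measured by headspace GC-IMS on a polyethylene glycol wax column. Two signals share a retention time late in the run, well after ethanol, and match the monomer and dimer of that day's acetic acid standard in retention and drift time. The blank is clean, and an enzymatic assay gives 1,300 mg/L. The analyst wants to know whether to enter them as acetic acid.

Enter them as the acetic acid monomer and dimer.

Such a match needs more scrutiny when the peaks elute early on a 5%-phenyl column. There, ethyl acetate and diacetyl can together imitate three acid peaks, while the acid itself may go unseen even at about 700 mg/L. That calls for all three standards and a comparable low-yeast product containing at least as much acid. If diacetyl overlaps, the options are a drift tube near 120 °C or a polar column. Experience varies among laboratories, so anyone using a 5%-phenyl phase should check it with their own standards.

This separation already uses a polar column. Wax retains acetic acid far longer than ethyl acetate, diacetyl or ethanol, so those compounds have eluted well before these signals appear. No extra comparison product or temperature series is needed.

Integrate both signals as usual and record their retention and drift times alongside those of the standard. If you need a concentration from IMS, calibrate in a matching matrix at the same pH and stay within the calibrated range.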